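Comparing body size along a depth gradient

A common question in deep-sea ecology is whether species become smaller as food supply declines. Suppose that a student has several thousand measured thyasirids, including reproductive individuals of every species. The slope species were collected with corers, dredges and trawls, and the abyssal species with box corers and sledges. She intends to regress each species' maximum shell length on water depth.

The regression is meaningful only if the maxima are comparable. Here the abyssal gear either skims the mud or samples tiny areas, so it could consistently miss large animals and create an apparent trend. Abundant specimens share that bias, and reproductive ones may still be growing.

First list each maximum beside the gear, penetration, sieved depth and area behind it. Then, most importantly, search abyssal collections for sediment-laden trawl catches. Check large shells, whatever their labels, against the small ones using the prodissoconch or DNA. Plot proportions against length as well, since shape that is still changing should not be considered final.

Enter any maximum lacking deep, large-volume support as a lower bound, separate from size at ripeness. Repeat the regression using only supported maxima. If too few abyssal species remain, report the trend as unresolved.

Do not scale up the doubtful values. Evidence for missed adults is limited to scattered field observations, and many species are truly tiny. An unchanged limit in deeply dug, bulky samples is the best reason to accept one as such.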